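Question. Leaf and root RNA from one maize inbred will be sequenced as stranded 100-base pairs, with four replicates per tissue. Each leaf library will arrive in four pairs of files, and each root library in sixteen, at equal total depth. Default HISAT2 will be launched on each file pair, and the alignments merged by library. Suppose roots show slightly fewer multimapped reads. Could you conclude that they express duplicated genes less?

Model answer. The tissues reach the aligner in different-sized portions. This matters for any method that updates itself from the data it has seen, because every fresh launch discards what the others have discovered.

HISAT2 discovers splice junctions, and each root run has only a quarter as many reads to discover them from. With human reads, smaller portions yield fewer multimappers, probably because some competing placements can be found only through a learned junction. If maize behaves similarly, roots would shift in precisely the supposed direction, and file packaging would be mistaken for gene regulation.

The conclusion is therefore premature, since chunked alignment can report ambiguous reads as unique. Neither the size nor the direction is established for maize, so align one root library in one, four and sixteen processes. Calculate 100 × (merged − unsplit) / unsplit for unique reads, multimapped reads and secondary alignments, and see how much of the tissue gap splitting alone reproduces. An unchanged alignment rate is no reassurance. Then realign all libraries with the same small number of processes, and interpret only the difference that remains.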